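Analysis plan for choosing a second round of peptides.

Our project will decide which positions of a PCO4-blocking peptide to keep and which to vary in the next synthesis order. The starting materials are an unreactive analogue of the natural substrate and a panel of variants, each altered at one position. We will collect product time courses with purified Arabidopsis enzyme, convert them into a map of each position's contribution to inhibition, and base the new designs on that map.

A map built from a routine preincubation screen could tell us to discard the very residues that support inhibition. PCO4 exposed to unreactive mimics before substrate can run several-fold faster than its vehicle control. Each score would then blend enhancement with inhibition, and normalising to vehicle would not separate them. We will therefore build the map only from reactions in which variant and substrate are added together.

Variants will go into a double-strength substrate and TCEP mix. A secondary arm will place them in the double-strength enzyme, Fe(II) and ascorbate mix. Both arms will carry vehicle and unrelated-peptide controls. The mixes will stand separately for six minutes at 25 °C before equal volumes are combined, giving 0.1 µM PCO4, 20 µM substrate, 200 µM variant, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP at pH 8.

Formic acid quenches will be taken at 0, 0.5, 1, 1.5, 2 and 5 minutes. Linear ranges will be chosen per condition to allow for earlier depletion in fast reactions. The score will be R = variant rate / vehicle rate in the same arm.

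A variant will count as inhibitory if its primary R is below one by more than control scatter and a dose-response with simultaneous addition confirms it. We will retain positions where alteration clearly weakens inhibition relative to the parent, and explore those where it strengthens inhibition. Scores near one will not be labelled as lost binding, since residual enhancement could mask it.

The secondary arm will be reported separately. Higher R there will be flagged as possible priming, and lower R as possible slow inhibition. Before describing activation, we will check that rates exceed both the unrelated-peptide control and freshly diluted enzyme.

Evidence for priming is limited to mimics of one substrate, and its conformational basis is unproven. Comparing our two arms will show how much it affects this panel.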